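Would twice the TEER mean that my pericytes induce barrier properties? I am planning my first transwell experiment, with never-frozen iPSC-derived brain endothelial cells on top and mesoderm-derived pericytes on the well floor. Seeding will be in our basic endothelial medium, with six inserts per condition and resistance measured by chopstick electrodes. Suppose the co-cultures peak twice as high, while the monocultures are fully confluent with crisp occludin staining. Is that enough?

No. You can get that doubling just by leaving the ROCK inhibitor Y-27632 out of the seeding medium. Monocultures then peak at about half the resistance and decline within days, although coverage and junction staining look fine. Pericytes restore the peak. Plate with the inhibitor and monocultures stay high for a week, with no discernible boost from pericytes.

Either the pericytes are mending the stress of replating, or they and the inhibitor each tighten the barrier as far as it will go. The first is favoured, given that the inhibitor helps cells attach and spread.

Divide a single suspension between collagen IV/fibronectin-coated inserts, giving half of them 10 µM Y-27632. After 24 hours, change all of them to inhibitor-free endothelial medium. Move half of each set over pericytes, using one pericyte to five endothelial cells, and measure all four groups every day for a week.

Describe a benefit seen only without inhibitor as dependent on plating conditions. Claim additional barrier enhancement only if pericytes also raise TEER in the treated pair.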